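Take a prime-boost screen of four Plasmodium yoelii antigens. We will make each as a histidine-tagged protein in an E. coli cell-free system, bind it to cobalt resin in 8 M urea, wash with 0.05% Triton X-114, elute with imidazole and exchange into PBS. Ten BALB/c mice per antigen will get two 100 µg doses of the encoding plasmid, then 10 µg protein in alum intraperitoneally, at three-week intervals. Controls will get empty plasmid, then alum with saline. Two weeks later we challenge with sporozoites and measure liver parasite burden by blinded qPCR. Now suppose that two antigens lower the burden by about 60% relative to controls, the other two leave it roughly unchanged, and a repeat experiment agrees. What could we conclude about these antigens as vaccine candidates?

We could conclude that two of the antigens give reproducible, partial protection against pre-erythrocytic infection in BALB/c mice and deserve further development. The other two show no useful effect with this regimen.

Because our controls receive no protein, we might wonder whether endotoxin or other E. coli material in the boost lowers liver burden by stimulating innate immunity. For that to explain the result, enough would have to survive the urea and Triton X-114 steps, act for two weeks, and do so in only two of the four preparations in both experiments. The detergent wash removes much of the endotoxin, and the acute response to any remainder should largely subside within days. More tellingly, the two inactive antigens went through the same production, plasmid priming and alum boost, so they serve as irrelevant-antigen controls. Their unchanged burdens show that the procedure itself does not protect appreciably, and we can reasonably attribute the reduction to antigen-specific immunity.

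Blinded measurement, ten mice per group and an agreeing repeat give us good grounds to trust an effect of this size. A 60% reduction still leaves about 40% of the liver burden, and even one successful liver schizont can start a blood infection, so we would describe the effect as reduced liver burden. We would take the two active antigens forward, singly and together, and follow blood-stage infection to learn whether they delay or prevent it.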